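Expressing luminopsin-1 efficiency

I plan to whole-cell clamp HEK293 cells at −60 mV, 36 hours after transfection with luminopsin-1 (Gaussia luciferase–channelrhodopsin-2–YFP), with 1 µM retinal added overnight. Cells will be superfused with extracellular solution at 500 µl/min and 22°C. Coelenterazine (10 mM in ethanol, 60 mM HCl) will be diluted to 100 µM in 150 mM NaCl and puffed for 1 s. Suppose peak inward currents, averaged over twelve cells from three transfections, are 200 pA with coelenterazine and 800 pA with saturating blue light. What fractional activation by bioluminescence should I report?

We are tempted to divide 200 by 800 and write 25%, but that requires both currents to come from light opening channelrhodopsin. So let's follow what goes into the puff pipette. Taking 10 mM coelenterazine to 100 µM is a hundredfold dilution, which also gives us 1% ethanol and 0.6 mM HCl. Our diluent is plain NaCl with no buffer, so the solution is at about pH 3.2.

Now we puff that onto a cell for a second. The bath buffer will neutralise the edges of the plume, but the centre displaces the bath, and slow superfusion won't prevent that. HEK293 cells have endogenous acid-sensing ASIC1a channels, which open below roughly pH 6.8 and can give transient inward currents of the order of hundreds of picoamps at −60 mV. That could account for our whole signal. Acid also changes the proton current through any open channelrhodopsin and takes the luciferase far from its optimum. The blue-light measurement experiences none of this, so nothing cancels in the ratio. The ethanol is a much smaller concern.

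Next we follow the photons. The luciferase emits weakly and in all directions, its neighbouring channel captures only a small share, and channelrhodopsin-2 closes within roughly 10–20 ms. Keeping a quarter of the saturating current flowing that way would be surprising, whereas an acid current of this size would be ordinary.

We shouldn't report 25%, or any fraction from these data. The 200 pA is probably mostly acid-evoked, and true activation is likely much smaller. We should dilute the substrate freshly into buffered extracellular solution, verify pH 7.4 and repeat, with matched vehicle and untransfected cells. Puffing the original acidic vehicle, with and without amiloride, would test the diagnosis. We can then report the vehicle-corrected current at neutral pH divided by the same cell's saturating photocurrent.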